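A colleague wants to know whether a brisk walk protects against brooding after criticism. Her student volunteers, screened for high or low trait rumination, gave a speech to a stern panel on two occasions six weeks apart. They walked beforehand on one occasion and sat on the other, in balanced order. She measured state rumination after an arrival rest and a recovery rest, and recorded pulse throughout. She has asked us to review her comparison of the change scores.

Most people would confirm that pulse rose and then run a paired test. But pulse, stress and negative affect can rise at a second speech while reliable rumination increases almost disappear, dropping from roughly four in ten high ruminators to a few percent.

She should first calculate (post − pre) / (SD × √(2 × (1 − r))) for everyone, using the baseline standard deviation and scale reliability, with one denominator for both occasions. She should then count values above 1.96, below −1.96 and between, by occasion and trait group. Chance puts about 2.5% in each tail.

A third of high ruminators may finish reliably below their arrival score the second time. That would not establish relief, because scores can sink before the speech and conceal a rebound. Future sessions need another rating immediately before the speech, and both baselines must be checked before the induction is called a failure.

For now, her clearest comparison is walkers against sitters on the first occasion, with power recalculated. These expectations rest on limited evidence, so she should pilot both exposures with exercise.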